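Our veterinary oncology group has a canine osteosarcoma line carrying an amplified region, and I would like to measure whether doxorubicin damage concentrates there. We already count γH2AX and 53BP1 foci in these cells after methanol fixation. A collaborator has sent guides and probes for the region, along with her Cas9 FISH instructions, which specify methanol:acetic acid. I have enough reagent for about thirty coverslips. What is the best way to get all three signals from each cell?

Most people would fix as the collaborator does and add antibodies afterwards. That extracts histones, so much of the γH2AX is gone before you stain it. Faint 53BP1 foci can remain and persuade you that the preparation worked. The useful change is to put all the staining ahead of the acid, because antibodies already in place withstand it.

Begin with 5 minutes in prechilled pure methanol at −20°C, followed by a PBS wash and blocking in 1% BSA. Leave the primaries on overnight at 4°C. Wash, give the fluorescent secondaries one hour at room temperature, and wash once more. Alexa Fluor 488 and 555 are suitable. Now transfer the coverslips to freshly mixed, cold 1:1 methanol:acetic acid for 20 minutes at −20°C. After three PBS washes, continue with Cas9 nickase binding, helicase unwinding and hybridization at 37°C. Resist adding formaldehyde as insurance, since the staining holds without it and crosslinks probably impede Cas9.

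Results are inconsistent across labs and I cannot vouch for canine cells, so run a pilot that uses no FISH reagent. Across untreated, low, medium and high doses, compare methanol only, acid followed by antibodies, and antibodies followed by acid. Proceed if the third arrangement tracks the first, particularly at the low dose. Doxorubicin fluoresces, so include a drug-treated coverslip without antibodies. Include H2B staining too, looking for a pattern that matches the DNA rather than a haze at the periphery. Then spend a few FISH coverslips confirming that counts last to the end.

For the main experiment, start at roughly 50 cells per condition in each replicate and adjust for variability. Expect similar counts, but possibly poorer contrast and lower γH2AX–53BP1 colocalization. Set thresholds on the final preparations, and do not interpret a drop from your older methanol-only overlap values as biology.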